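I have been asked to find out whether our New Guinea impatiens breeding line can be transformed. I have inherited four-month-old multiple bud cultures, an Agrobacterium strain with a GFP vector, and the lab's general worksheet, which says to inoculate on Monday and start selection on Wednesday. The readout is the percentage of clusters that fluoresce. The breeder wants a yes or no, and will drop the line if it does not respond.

A quick negative could condemn a usable line when all I had shown was that two days is too brief. Bud clusters of its relative, Impatiens walleriana, need six or seven days with Agrobacterium and show hardly any expression after the customary two or three. I cannot assume my species behaves likewise, since some plants do best at three days, so I need to test duration.

Overgrowth would normally stop me from waiting. Barely moist paper without agar holds it off for up to ten days on walleriana, so I will use filter paper with about 40 µL of inoculation medium per 100 mm dish, at 24°C in the dark, and watch for drying.

I will start selection after three, five, six, seven or nine days, giving each treatment four dishes of ten clusters, and then repeat everything. I will score GFP, browning and overgrowth at one fixed interval from inoculation. The shortest treatment with nearly the best expression and healthy regeneration becomes our protocol. The breeder's answer must wait until then.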